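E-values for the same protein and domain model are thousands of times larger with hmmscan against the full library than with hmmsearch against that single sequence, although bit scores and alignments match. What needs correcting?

Probably nothing needs correcting, because the two programs are using different search space sizes. An E-value is the P-value of the score multiplied by the number of targets searched. For hmmscan, that is the number of models in the library, roughly 20,000 or more for Pfam. For hmmsearch, it is the number of sequences, which here is one. Matching bit scores and alignments show that the underlying comparison is the same.

To confirm this, divide the hmmscan full-sequence E-value by the hmmsearch one. Allowing for rounding, the ratio should equal the number of target models in the summary at the end of the hmmscan output. To make the results agree, rerun hmmsearch with -Z set to that number. The independent domain E-values (i-Evalue) will then match too. Conditional E-values (c-Evalue) depend on how many targets passed the reporting threshold, so set the same --domZ in both runs if you need to compare those.

Which value to report depends on what you asked. If you searched the library to discover what domains the protein contains, keep the hmmscan value, since it accounts for all the models you tried. The single-sequence value is appropriate only if you chose that protein and model beforehand. If you picked the protein from a proteome search, set -Z to the number of proteins searched.

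For routine Pfam annotation, I would use --cut_ga with either program. It applies each family's curated bit score thresholds, so acceptance no longer depends on database size. For custom models without those thresholds, keep -Z fixed across runs and record it with the library version, especially if you split the target database into chunks.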